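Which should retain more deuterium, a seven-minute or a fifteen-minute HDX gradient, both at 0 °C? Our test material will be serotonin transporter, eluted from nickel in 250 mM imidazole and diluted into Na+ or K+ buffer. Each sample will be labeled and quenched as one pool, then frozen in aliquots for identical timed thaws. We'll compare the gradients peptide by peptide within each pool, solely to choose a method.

Best answer: Most people would worry about label loss during thawing, but your timed thaws make that the same for both gradients.

You do also have a purification leftover accompanying two protein states. Such leftovers can shift one state more than the other and distort a comparison between them. Imidazole, for unexplained reasons, increases this transporter's exchange in K+ but hardly in Na+, so claims about the ion swap require removing it or testing it in both.

Your comparison, though, never crosses between states. Imidazole may well put extra deuterium into the K+ pool, but it does so before the aliquots are made. Both gradients receive the same labeled material, so it can't change which one retains more.

Go ahead with plain dilution. Expect the seven-minute gradient to keep more label, because peptides spend less time back-exchanging in ordinary solvent, and choose it if it still separates the peptides you need.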